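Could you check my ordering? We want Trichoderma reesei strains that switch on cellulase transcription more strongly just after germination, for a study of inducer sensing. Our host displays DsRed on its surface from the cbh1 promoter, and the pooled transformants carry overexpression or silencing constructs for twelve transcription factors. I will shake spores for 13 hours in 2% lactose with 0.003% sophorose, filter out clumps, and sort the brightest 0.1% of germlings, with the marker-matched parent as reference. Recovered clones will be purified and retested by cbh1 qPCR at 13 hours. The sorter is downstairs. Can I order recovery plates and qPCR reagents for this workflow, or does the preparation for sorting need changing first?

The tightest constraint is time. Conidia spend several hours swelling before germ tubes emerge, and DsRed must then be made, exported and matured. Fluorescence at 13 hours will therefore lag transcription and favour cells that switched on early. That suits your question. The signal may be modest, but you need only the upper tail to clear autofluorescence, and cbh1 is a very strong promoter. Growing longer would buy brightness at the cost of unsortable hyphae and the developmental window you care about.

The inducer supply looks adequate. Sophorose at 0.003% is about 90 µM, against nearly 60 mM lactose. Young germlings have little biomass with which to consume either, and lactose sustains induction if sophorose falls. Glucose released by hydrolysis is unlikely to accumulate enough to repress. Because the reporter is anchored, bright cells should not appreciably label their neighbours.

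Germlings at this age should be a few micrometres wide and up to tens of micrometres long, which an ordinary large nozzle can pass once clumps are removed. Numbers are comfortable too. A million events, collected in well under an hour, would sample at most 24 construct types many thousands of times each and yield about a thousand candidates. Even poor recovery leaves more than you can retest.

The likeliest false winners are large germlings, since twice the surface can give twice the signal without stronger transcription. Comparing similar sizes at the sorter limits this without altering the preparation. Better secretion could also raise brightness, but qPCR of purified clones tests transcription directly and will reject those cases.

Order the recovery plates and qPCR reagents, and keep the preparation as written. When sorting, take the brightest 0.1% within a scatter and pulse-width gate matched to the parent, so that size does not dominate. I am fairly confident this will recover stronger early inducers if your pool contains them.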